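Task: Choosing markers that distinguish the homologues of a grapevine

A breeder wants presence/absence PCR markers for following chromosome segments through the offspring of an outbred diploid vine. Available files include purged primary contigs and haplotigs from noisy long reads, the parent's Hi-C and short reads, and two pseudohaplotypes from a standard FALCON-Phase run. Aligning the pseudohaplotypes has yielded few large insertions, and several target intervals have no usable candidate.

Probable cause: The best marker sequence may have been removed. Default placement clips haplotigs to the part that aligns, so haplotype-specific ends vanish during mincing. Pseudohaplotypes also borrow primary sequence where no haplotig exists, making those intervals appear identical.

Check: Subtract the total minced length and the unplaced haplotigs from the combined primary and haplotig input. The shortfall can reach a few percent of the assembly, but it varies and has not been widely measured. If yours is negligible, skip the edit below.

Remedy: In the placement script, set the haplotig start to zero and the haplotig end to its total length, leaving the alignment to locate it on the primary. Place and mince again, remap the Hi-C reads, and phase. Run Merqury on the input and on both new phases together. Missing heterozygous k-mers should hardly rise.

Select insertions by aligning the unzip-style haplotigs to the phased primary assembly. A retained end may still be misplaced or misphased, so check read depth and reads crossing each junction before ordering primers.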